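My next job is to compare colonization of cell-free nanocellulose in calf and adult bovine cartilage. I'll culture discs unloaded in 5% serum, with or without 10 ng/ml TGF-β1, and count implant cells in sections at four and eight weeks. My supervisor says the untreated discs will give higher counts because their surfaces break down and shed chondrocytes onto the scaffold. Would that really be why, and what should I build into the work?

That explanation is only possible. In adult discs under these conditions I should expect controls to have more erosion and more implant cells, but erosion has not been shown to supply the cells. TGF-β1 might directly slow the movement or division of outgrowing cells, including any from the cut edge. The pattern itself differs from lab to lab and isn't established for calves, so I need to check it at both ages.

The essential thing is to get two separate readings from every section.

1. I'll fix fresh calf and adult discs so that each age has its own baseline.
2. I'll cut 4 µm central paraffin sections that include the articular surface, stain with hematoxylin and eosin, and have someone code the slides.
3. I'll grade the surface 0 if smooth, 1 if the lamina splendens is gone, 2 for moderate superficial erosion and 3 for complete surface loss.
4. I'll grade implant cells 0 for none, 1 for 1–4, 2 for 5–19 and 3 for a confluent layer, keeping raw counts for cases in between.
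5. I'll compare the grades across several animals, holding age, medium and week constant.

If counts follow erosion and I see cells trailing from the surface, I'll treat erosion as a likely confound. If the two are unrelated, or scaffolds are colonized beside intact surfaces, I'll look at cut-edge outgrowth and direct effects of the growth factor. If erosion hardly varies within groups, I'll simply present the two readings.

I won't correct counts for erosion or put low counts down to protection, since either could conceal real inhibition. My table will show both grades unadjusted by age, medium and week, and wherever erosion differs between groups I'll interpret colonization with the surface grade beside it.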